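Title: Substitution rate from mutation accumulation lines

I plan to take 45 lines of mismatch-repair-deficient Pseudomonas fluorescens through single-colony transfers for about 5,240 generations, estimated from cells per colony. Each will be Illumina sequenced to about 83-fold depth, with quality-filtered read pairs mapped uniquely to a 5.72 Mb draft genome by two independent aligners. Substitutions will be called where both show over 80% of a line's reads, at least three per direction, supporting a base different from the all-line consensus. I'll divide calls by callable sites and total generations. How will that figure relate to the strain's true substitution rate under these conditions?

The figure would be inflated if sequencing errors or mismapped reads passed as mutations in numbers approaching those of the real ones, so it helps to estimate both. A mismatch-repair-deficient strain mutates at very roughly 10^-8 per site per generation. Over 5.72 Mb and 5,240 generations, that gives a few hundred substitutions per line and upwards of ten thousand overall. Even a 5% bias would take hundreds of false calls.

Random errors cannot supply them. At 83-fold depth, a call needs about 67 reads agreeing on the same wrong base, with both strands represented, when the error rate per base is below 1%. Mismapping in paralogues and repeats is more systematic, but it usually gives mixed reads that fail the 80% threshold, and unique mapping with two aligners removes most of it. Any artefact that survives, including an error in the draft, will tend to appear in every line and become part of the consensus, so it will not be called.

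Real mutations, by contrast, are fixed by the single-cell bottlenecks and appear in nearly all of a line's reads. Those bottlenecks also keep selection weak for all but severely harmful changes. Regions that cannot be called drop out of both numerator and denominator.

Your figure should therefore be a close estimate of the true substitution rate per site per generation under these conditions, with counting error of roughly 1% and negligible inflation from false calls.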